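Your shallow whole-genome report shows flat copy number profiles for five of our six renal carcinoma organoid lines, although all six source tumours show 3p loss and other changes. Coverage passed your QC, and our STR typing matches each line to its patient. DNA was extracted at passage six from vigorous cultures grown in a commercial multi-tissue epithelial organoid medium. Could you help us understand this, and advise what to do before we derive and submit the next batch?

The five flat lines are most likely normal kidney epithelium, which readily outgrows renal carcinoma in general-purpose media. These often contain R-spondin and A83-01, which help normal kidney but which adult renal carcinoma generally doesn't need. Loss of 3p is an early event that tumour cultures should retain, and STR typing confirms only the patient's identity.

We recommend the following:

- Test the existing DNA for each tumour's VHL or other truncal mutation, and check that the sixth line's profile matches its source.
- Test your earliest frozen stocks, as sorting CA9-positive cells may rescue residual tumour.
- Derive from viable tumour away from the margin, in a defined medium without R-spondin, A83-01 or added Wnt. Keep EGF (50 ng/mL), which most of these tumours need. Selection isn't guaranteed, so compare this with your current medium and a serum-containing one, with and without CA9 enrichment, and grow normal kidney alongside.
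- Keep slow cultures, genotype at passages one or two, and recheck before submission.

Meanwhile, please avoid using the five lines as tumour models. If mutation-negative, they may make useful matched controls.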